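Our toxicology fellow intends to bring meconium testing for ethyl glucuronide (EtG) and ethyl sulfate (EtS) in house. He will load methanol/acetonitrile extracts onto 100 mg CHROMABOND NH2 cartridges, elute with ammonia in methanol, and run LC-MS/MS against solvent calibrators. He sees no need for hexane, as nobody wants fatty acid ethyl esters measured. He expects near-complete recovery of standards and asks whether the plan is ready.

The elution needs changing. His standards should recover well, but with meconium the same eluent leaves large interferences, which a solvent check cannot reveal. Going straight to 5% formic acid in methanol also brings impurities off with EtG.

On the loaded, methanol-washed and dried cartridge, he should first use 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Experience at the bench is that this frees EtS while EtG and impurities remain bound. He should then discard a 1 mL wash of 1% formic acid in methanol and a 1 mL methanol rinse, dry for 3 minutes, and collect EtG with 1 mL of 3% formic acid in methanol. The two eluates are evaporated separately before being combined.

He should also restore the hexane extraction and the hexane and dichloromethane cartridge steps. Recoveries of about 90% or more belong to the complete procedure, and omitting those steps would require a side-by-side check of every fraction from spiked meconium. Matrix effects can still pass 20%, so approve the revised plan with meconium calibrators replacing the solvent ones.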